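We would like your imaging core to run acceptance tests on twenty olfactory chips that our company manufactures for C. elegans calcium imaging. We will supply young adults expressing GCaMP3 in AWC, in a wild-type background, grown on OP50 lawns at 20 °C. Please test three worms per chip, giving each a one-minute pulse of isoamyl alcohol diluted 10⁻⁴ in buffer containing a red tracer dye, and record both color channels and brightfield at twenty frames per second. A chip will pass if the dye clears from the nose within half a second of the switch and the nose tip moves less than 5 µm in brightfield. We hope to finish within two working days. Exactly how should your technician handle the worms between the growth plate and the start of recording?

Both of your pass criteria are physical, so the handling needs to deliver a worm that sits in the trap as it would for a customer.

The usual preparation for AWC imaging includes washing off food and sometimes a period of starvation. Feeding history can alter odor responses, but the calcium signal does not decide whether a chip passes, so a timed fast would add little. Long adaptation to the excitation light is similarly unnecessary for the signal, although blue light can provoke movement and should be consistent across chips.

A paralytic such as tetramisole is also common, and here it matters much more. A paralyzed worm could keep its nose within 5 µm even in a trap that restrains poorly, so a faulty chip might pass. Since you have not specified use with a paralytic, the test should challenge the chip with an active animal. Chilling would risk the same masking.

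The opposite error is failing a good chip. An undersized worm may slide, while bacteria or bubbles may disturb flow at the nose. Your young adults should limit size variation, and a rinse and proper priming address the rest.

Our technician will therefore keep the plates at 20 °C and prime each chip with drug-free buffer until it is free of bubbles. Immediately before each test, they will pick one young adult onto unseeded agar, let it crawl for about a minute to shed bacteria, and rinse it in a drop of imaging buffer. They will draw it into buffer-filled tubing and ease it head first into the trap until the nose just enters the stream. After releasing the loading pressure and closing that inlet, they will allow five minutes in flowing buffer, with illumination on for the last minute, then record. Each worm will be flushed out before the next is loaded.

No paralytic, anesthetic, glue or chilling will be used at any stage. I am confident this gives a fair test of restraint and expect sound chips to pass, though I am less sure how much margin active worms will leave under 5 µm.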